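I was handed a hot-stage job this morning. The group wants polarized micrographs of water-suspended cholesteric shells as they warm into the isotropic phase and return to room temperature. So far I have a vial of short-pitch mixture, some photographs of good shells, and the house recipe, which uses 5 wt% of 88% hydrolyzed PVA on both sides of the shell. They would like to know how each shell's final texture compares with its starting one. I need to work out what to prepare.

Above all, I must replace the PVA with a grade that is at least 98% hydrolyzed, inside and outside. The house grade would look fine all the way up, but those shells can rupture within seconds of becoming cholesteric again. I would have nothing left for the final photograph.

I'll dissolve 99+% PVA (85–124 kg/mol) at 5 wt%, at 90–95 °C, and cool it before use. This keeps anchoring tangential right up to clearing, so I should tell the group not to expect focal conic domains on heating. They should also expect irregular fans afterward, which relax very slowly.

Next I'll measure the clearing onset and rehearse the whole program on a small sample, approaching the transition at 0.3 K/min. The camera goes on before cooling. Even brightening is encouraging, while isolated bright islands warn of rupture.

The support for this choice is qualitative and limited to one mixture family, so I'll count intact shells before and after rather than assume ours behave alike.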